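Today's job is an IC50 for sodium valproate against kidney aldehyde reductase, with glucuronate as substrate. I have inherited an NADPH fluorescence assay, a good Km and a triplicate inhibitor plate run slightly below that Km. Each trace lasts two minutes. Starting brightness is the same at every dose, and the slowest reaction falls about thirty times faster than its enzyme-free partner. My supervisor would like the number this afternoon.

Can I trust these slopes? Fluorescence becomes unreliable when turnover is slow and the inhibitor dims NADPH, so that blank drift rivals or overtakes the reaction. That would call for measuring product by chromatography and mass spectrometry. Here, valproate leaves brightness unchanged, and even my slowest reaction far outruns its blank. The existing plate will do.

I will take initial linear slopes, subtract matched blanks, and express each rate as a percentage of the uninhibited control. Then I will fit activity = 100/[1 + ([I]/IC50)^h], with h as the slope factor.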